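A little extra detergent can turn partial inhibition of a membrane transporter into complete inhibition. The inhibiting chemical has to modify a site facing the cell's interior, and although it is plentiful and described as permeant, too little enters until the membrane is adequately opened.

Insecticide testers see something similar. An oily compound placed on a psyllid, a small citrus pest, may do nothing in solvent alone, yet kill once a trace of surfactant is included, probably through improved spreading and uptake. In either case, the amount applied says little about the amount arriving.

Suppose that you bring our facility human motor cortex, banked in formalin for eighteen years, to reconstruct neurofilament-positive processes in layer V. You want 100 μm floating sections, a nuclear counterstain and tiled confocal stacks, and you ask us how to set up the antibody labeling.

Your antibody also starts outside its target, with cross-linked tissue in place of membrane or cuticle. After a single incubation, even of 72 hours, neurofilament labeling can be faint and shallow, probably because antibody moves slowly or is used up. Your reconstruction would lose its deep branches.

Unlike those cases, this one persists with routine detergent present. What often works is repeated fresh antibody, without retrieval or clearing. Leave sections in PBS under ultraviolet light for 18–24 hours to cut autofluorescence. Treat with 0.3% Triton X-100 for 30 minutes, then block for two hours with 2% horse serum added. Shake in primary at 1:200–1:250 and 4 °C for three 72-hour rounds, making it anew each time. Wash, and apply fresh secondary twice, for two hours each. Before tiling, take one stack to verify that the center is labeled.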